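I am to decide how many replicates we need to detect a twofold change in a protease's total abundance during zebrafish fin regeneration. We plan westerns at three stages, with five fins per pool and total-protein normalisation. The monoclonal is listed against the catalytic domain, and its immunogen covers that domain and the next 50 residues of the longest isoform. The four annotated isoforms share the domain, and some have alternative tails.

Housekeeping proteins might drift during regeneration, but normalising to total protein takes care of that.

What bothers me is getting a total from one recognition site. Any variant without that site drops out, so conversion between variants passes for a change in amount. In Bacillus lacking RNase J1, sequencing that captures only monophosphate RNA ends misses cuts leaving a hydroxyl. They show up only after trimming, two nucleotides out of place.

My immunogen runs into variable sequence, so a tail switch during regeneration could look like a decline, and extra replicates would only make that error more convincing. This is just a suspicion for our protease. It does have a precedent in fly Mmp1, where the "anti-hemopexin" antibody 14A3D2 detects PF and PC but not PJ, probably by binding just past that domain.

I will first translate all four transcripts, merge identical proteins and align the rest against the entire immunogen. Partial matches stay uncertain until I express them with tags, beside empty vector, and probe with the monoclonal and anti-tag in separate channels. A tag-only band would mean changing to a common-domain antibody. Only with an antibody that sees every isoform will I estimate variance and set the replicate number.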